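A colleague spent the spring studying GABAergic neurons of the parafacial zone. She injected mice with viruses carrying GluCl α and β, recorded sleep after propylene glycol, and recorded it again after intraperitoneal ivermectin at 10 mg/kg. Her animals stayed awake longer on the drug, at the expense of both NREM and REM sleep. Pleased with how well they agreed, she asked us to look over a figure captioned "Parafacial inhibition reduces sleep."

Most of us would first run a paired test, trusting each mouse to be its own control. However, pairing cannot separate inhibition from the drug that triggers it. Ivermectin at 10 mg/kg can itself keep mice awake and cut both sleep states, and it can do so just as consistently.

Our review asked her to withdraw the caption and report that the pattern matches ivermectin's own effect. Even "suggests a role" would go too far, although the neurons may still regulate sleep.

For the repeat, she needs identically operated mice carrying only β, which forms no working channel. She should record them for 24 hours before and at least 48 hours after 5 mg/kg, checking that confidence intervals exclude shifts as large as the effect she seeks. She should also confirm inhibition in two-subunit mice. Both checks matter because the dosing evidence is thin, and retreating to 2.5 mg/kg risks losing the effect altogether. Her new figure should show how much the ivermectin-minus-vehicle change differs between groups, with a test of that interaction.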